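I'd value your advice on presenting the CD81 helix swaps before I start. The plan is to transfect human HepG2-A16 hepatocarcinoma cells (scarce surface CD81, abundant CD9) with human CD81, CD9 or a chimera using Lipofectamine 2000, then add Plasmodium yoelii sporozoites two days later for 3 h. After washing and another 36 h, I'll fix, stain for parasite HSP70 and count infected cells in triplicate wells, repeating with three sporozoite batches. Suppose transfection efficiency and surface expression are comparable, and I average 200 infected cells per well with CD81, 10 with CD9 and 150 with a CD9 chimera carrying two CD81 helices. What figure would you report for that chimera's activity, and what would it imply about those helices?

Let's put the three numbers on the board: 10 for CD9, 150 for the chimera and 200 for CD81. CD9 gives us the floor, since these cells already have plenty of it and remain poorly permissive. CD81 adds 190 infected cells above that floor, and the chimera adds 140. Dividing 140 by 190 gives about 74%, against 75% for the raw ratio, so background correction hardly matters. With comparable transfection and surface expression, we need no further adjustment.

Now we should ask whether a rodent parasite in one human cancer line could give us a misleading success. For that, the line would have to let the chimera work through some route unrelated to normal CD81 function. But P. yoelii also depends on CD81 in mouse hepatocytes, and our twentyfold difference between CD81 and CD9 shows that this dependence is reproduced here. Every construct meets the same cellular background. Another host cell might shift the percentage, but there is little reason to think that a fifteenfold gain over CD9 is an artefact.

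We should also consider what the backbone contributes. CD9 is a related tetraspanin, so it may supply shared structural features that the helices need. That limits our wording without weakening the result: we have tested the helices within CD9, and showing that they are necessary in CD81 would take the reciprocal swap.

We would report about 75% of wild-type CD81 activity, or 74% after subtracting the CD9 background, stating which convention we use. We would normalize within each sporozoite batch and show the three values alongside the raw counts. The implication is that these two CD81 helices are sufficient, in a CD9 backbone, to confer most of CD81's ability to support P. yoelii infection in these cells. That does not establish direct binding to the parasite, and we would interpret the remaining quarter only if the shortfall is consistent across batches.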